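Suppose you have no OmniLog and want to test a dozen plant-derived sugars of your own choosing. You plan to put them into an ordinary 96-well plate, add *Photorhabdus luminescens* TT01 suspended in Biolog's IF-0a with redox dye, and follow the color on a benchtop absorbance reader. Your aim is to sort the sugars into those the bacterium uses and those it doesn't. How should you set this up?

The detail to catch is *Photorhabdus* sitting in IF-0a. You've changed the plate and the reader, but you've kept a fluid in which this organism grows and respires poorly. It doesn't use inorganic nitrogen in these assays, either. Perhaps the fluid inhibits it, or perhaps something is missing. Either way, a good sugar can leave a pale well.

So try the whole working recipe first. That's an M9 without ammonium: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8, with 1× Dye A. Add 0.05% w/v Casamino Acids, piloting that level because another version specifies 0.5% casein. Take cells grown for two days on LB agar at 28°C, adjust to 85% transmittance, dilute a hundredfold in the mix, and follow 100 µL wells for 48 hours at 28°C.

Use your spare wells to compare both fluids on 20 mM mannose, with the same dye, supplement and cell density. Give each a sugar-free blank, since Casamino Acids are also carbon. When M9 clearly beats its blank, score your twelve sugars in M9.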